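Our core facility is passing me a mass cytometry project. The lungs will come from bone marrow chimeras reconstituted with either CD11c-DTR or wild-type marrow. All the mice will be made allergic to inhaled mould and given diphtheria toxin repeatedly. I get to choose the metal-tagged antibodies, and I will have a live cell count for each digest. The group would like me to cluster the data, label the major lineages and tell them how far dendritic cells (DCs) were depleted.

A cluster labelled "DCs" is a sum of populations that can move in opposite directions. In fungal allergic Cd11c.DOG lung, daily toxin reduces conventional DCs while CD64+ inflammatory DCs increase, and the sum does not fall. Detecting antibodies by mass will not change that arithmetic. The pattern is not established for chimeras or other CD11c-DTR lines, so I need to look for it in these samples.

First, I will build the panel around MHCII, CD11c, XCR1, CD11b, Mgl2 and CD64. I will add MerTK, Siglec-F and a plasmacytoid DC marker, plus CD26 to help separate cDC2s from CD26-low inflammatory DCs.

Second, I will cluster both groups together and identify macrophages by MerTK and Siglec-F. I must not label a cluster as macrophages merely because it carries CD64, or any gain in DCs will disappear under the wrong name.

Third, I will keep XCR1+ cDC1s, Mgl2+ cDC2s and CD64+ DCs apart when merging clusters. This matters most, because a single lineage label could erase the answer.

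Fourth, I will multiply each population's fraction of live events by the digest's live cell count. Those numbers and the proportions will sit beside the DC total, with the equally challenged, toxin-treated recipients of wild-type marrow as the reference.

Fifth, I will look for loss of cDC1s, plasmacytoid DCs and alveolar macrophages as evidence of toxin action, without requiring interstitial macrophages to fall. Any remaining wild-type host cells lack the receptor, so I need to bear that in mind.

If cDC1s and alveolar macrophages persist, I will ask the group to check toxin, dosing and the genotype of those cells. If subsets and total drop together with no CD64+ increase, I will report no masking. If conventional clusters shrink while the CD64+ cluster grows, my report will say that the toxin worked and give both changes.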